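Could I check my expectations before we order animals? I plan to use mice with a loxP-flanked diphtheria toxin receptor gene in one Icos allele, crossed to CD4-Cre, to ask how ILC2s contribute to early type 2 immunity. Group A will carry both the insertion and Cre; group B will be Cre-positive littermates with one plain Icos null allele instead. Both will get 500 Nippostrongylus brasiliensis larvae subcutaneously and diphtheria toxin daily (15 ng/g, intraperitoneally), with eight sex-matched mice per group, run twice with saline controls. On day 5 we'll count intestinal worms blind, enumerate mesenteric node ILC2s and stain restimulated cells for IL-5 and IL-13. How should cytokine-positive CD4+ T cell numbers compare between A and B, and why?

The comparison depends on which cells still carry the receptor when toxin is given. ILC2s and activated CD4+ T cells both express ICOS, so the toxin could conceivably kill responding T cells directly and mimic a loss of ILC2 help. Here, however, the receptor gene itself is flanked by loxP sites, so Cre removes it. CD4-Cre acts at the double-positive thymocyte stage, long before peripheral activation induces ICOS, and deletion is typically nearly complete. ILC2s do not pass through that stage and largely retain the receptor. Direct killing could explain a substantial deficit only if a large share of T cells escaped recombination, whereas escapees should amount to a few percent at most. Cells without the receptor are highly resistant to this dose.

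Reduced ICOS dosage could also weaken a Th2 response, but both groups have one functional Icos allele, and both share Cre and toxin exposure. The saline groups would reveal any remaining difference between the engineered alleles.

The main difference is therefore depletion of ILC2s in A. These cells supply early IL-13, which promotes dendritic cell migration and Th2 priming, and they can also support T cells through MHC class II and costimulation. Day 5 is early in the adaptive response, so counts may be modest, but it is also when this support should matter.

Group A should have fewer IL-5-positive and IL-13-positive CD4+ T cells than group B, because its toxin-resistant T cells receive less help from ILC2s. A partial reduction is likelier than complete loss, accompanied by fewer mesenteric node ILC2s and probably more worms, although expulsion is only beginning on day 5. Saline-treated A and B mice should resemble each other. The cross is suitable as planned.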